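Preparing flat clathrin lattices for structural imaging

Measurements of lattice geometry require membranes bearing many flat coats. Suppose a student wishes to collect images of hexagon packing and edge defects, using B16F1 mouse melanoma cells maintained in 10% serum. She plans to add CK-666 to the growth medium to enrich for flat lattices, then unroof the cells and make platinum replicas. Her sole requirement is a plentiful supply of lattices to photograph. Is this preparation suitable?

The preparation is suitable as it stands. B16F1 cells accumulate flat lattices when treated with CK-666 in 10% serum, even though Arp2/3 is only partly inhibited.

Partial inhibition becomes a problem when an investigator sees no change and concludes that a structure does not need Arp2/3. Because abundant branched actin can withstand the drug in mammalian cells kept in 2–10% serum, such an argument calls for strong inhibition, usually sought in low serum, and direct evidence that the branches have mostly disappeared.

The student is making no such argument. She uses the drug to supply specimens, and a flat lattice serves her purpose whether or not some branched actin remains nearby. Moreover, B16F1 cells detach in low serum, so starvation would cost her the attached membranes she needs.

She should therefore add CK-666 to the complete medium, include a DMSO coverslip in the same medium to gauge the enrichment, and proceed to unroofing and imaging with the serum kept at 10% throughout treatment.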